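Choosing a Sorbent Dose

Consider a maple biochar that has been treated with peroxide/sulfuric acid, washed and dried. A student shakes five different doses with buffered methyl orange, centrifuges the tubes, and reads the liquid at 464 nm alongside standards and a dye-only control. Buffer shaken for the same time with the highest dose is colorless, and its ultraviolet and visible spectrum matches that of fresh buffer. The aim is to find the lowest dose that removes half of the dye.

Measuring removal by absorbance requires that the dye left in solution keep its normal spectrum. This can fail after nitric acid or harsh nitric/sulfuric acid oxidation, when biochar releases brown material that seems to associate with dye and displace its band. Here even the highest dose leaves the buffer's spectrum unchanged. That material is therefore absent, and the conventional treatment of the data is correct.

First subtract the blank from every reading and construct a calibration line from the standards. Use its linear portion to find the control concentration, C0, and the residual concentration at each dose, Cf, allowing for any dilution. Percent adsorption is then 100 × (C0 − Cf)/C0.

Plot this percentage against dose in grams per liter and select the lowest dose that reaches 50%. If the threshold falls between widely spaced doses, test an intermediate one. Standards and samples should share the same buffer, because methyl orange changes color in acid. The chosen dose applies to the pH, contact time and starting concentration used.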